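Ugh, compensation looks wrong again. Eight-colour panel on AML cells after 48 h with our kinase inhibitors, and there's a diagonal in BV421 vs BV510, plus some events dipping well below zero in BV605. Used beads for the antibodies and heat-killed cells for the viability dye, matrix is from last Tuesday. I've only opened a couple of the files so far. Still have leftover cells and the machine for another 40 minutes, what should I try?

My best bet is fluorescence from an inhibitor, since several emit in the violet channels, or increased autofluorescence in stressed cells. Either gives a BV421/BV510 diagonal, and compensating that signal can push BV605 negative.

Run unstained vehicle cells and unstained cells from the top dose of each inhibitor now, at the same settings, and view them uncompensated. If the diagonal appears only with treatment, it's the drug or its effect on the cells. If it's in both, it's baseline AML autofluorescence. If all your leftovers are stained, compare vehicle with treated, which you can also do in your existing files.

Start fresh single-stain beads at the same time, because the old matrix is the next suspect, especially if voltages or antibody lots have changed. Stain for 10 to 15 minutes, wash, and record them with your viability control. Do all eight if possible, with BV421, BV510 and BV605 first. Positives must be at least as bright as your samples, and the viability control needs unstained heat-killed cells as its negative. You can recalculate later, so leave the voltages alone and spend the time acquiring.

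If the unstained cells are clean and a fresh matrix doesn't help, suspect Brilliant Violet dyes sticking to each other, particularly if you left out Brilliant Stain Buffer. That needs a restain with the buffer added before you mix the antibodies. If you did omit it, start one vehicle and one treated tube alongside the beads.

Afterwards, gate on live singlets and look at BV605 on a biexponential scale. Symmetrical spread around zero is normal, whereas a population whose median sinks as another channel brightens is being oversubtracted.

If it is drug fluorescence or autofluorescence, don't adjust the matrix by hand to flatten it. Gate with unstained and FMO controls matched to each inhibitor and dose, since a vehicle gate can make rising background look like a dose response. Move dim or essential markers to red-laser channels next time. Today's markers on the other lasers may well still be usable, but check the treated unstained cells for a shift in those channels too.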